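Tissue goes on reflecting where it has been, even after we put it somewhere uniform. That connects both things I read today.

In cultured rat visceral fat, angiotensin II turns down a gene for fat uptake if the tissue is collected mid-day, but apparently not at lights-on or after fasting. A signalling protein is probably scarce at those times.

In winter cereals, fluorescence after a controlled freeze predicts survival better with late-winter leaves than with freshly hardened ones. Possibly the membranes must experience real frosts before they represent the plant.

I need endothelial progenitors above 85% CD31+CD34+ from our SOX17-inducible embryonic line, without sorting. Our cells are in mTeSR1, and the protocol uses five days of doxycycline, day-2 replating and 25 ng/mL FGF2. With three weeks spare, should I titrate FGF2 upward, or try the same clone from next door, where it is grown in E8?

Only the second option changes life before the treatment, whose effects the treatment may never undo. Maintenance medium is my counterpart to the rat's meals and the leaf's winter, though collecting at another time isn't the fix here. I'd probably stall at 50–65% with our stock, and more FGF2 doesn't close that gap.

I'll borrow the cells. Several passages in albumin-free E8 can give about 90%, an unexplained advantage known from just one line. I'll make sure they've had about three, then induce them beside ours and co-stain for CD31 and CD34 on a single harvest day.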